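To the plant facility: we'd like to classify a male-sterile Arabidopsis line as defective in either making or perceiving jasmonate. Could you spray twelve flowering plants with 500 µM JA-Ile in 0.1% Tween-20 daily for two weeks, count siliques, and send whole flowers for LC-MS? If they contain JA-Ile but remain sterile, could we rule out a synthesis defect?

Thank you for the request. It infers an inability to respond from a treatment that must first get past a covering, and a sheltered target looks just like an insensitive one. Worm researchers face this when a larva's cuticle keeps antibody out, so they believe a blank cell only if its neighbours stain.

Your covering is probably the closed bud, and nothing in the plan shows that responsive anthers would react. You could dismiss a true synthesis mutant and start hunting for signalling genes.

Even aos, which merely lacks jasmonate, stays essentially sterile under sprayed JA-Ile. Finding hormone in whole flowers doesn't show that the anthers received it in time. Failure with any conjugate is uninterpretable until identically delivered JA-Ile rescues such a known deficient line. We suggest spraying 440 µM methyl jasmonate, which rescues aos reliably, on at least six plants each of your line and aos, with vehicle controls housed separately. Read continued sterility in your line only if the treated aos sets seed.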